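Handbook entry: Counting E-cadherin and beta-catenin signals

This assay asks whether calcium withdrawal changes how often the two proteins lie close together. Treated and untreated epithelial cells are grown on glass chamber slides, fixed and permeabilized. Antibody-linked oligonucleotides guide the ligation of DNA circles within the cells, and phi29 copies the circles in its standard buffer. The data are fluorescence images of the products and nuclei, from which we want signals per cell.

1. Confirm where the products grow, because this determines the mix. Circles anchored directly on streptavidin-coated glass give dim, sprawling products that are missed or split, and they need 15% PEG 4000 during amplification. Ours are held by antibodies within fixed cells, so they do not grow against that coating.

2. Amplify in the standard buffer as usual. PEG is not known to improve proximity ligation in cells or tissues. Evidence on this is limited, and anyone curious can compare two spare wells with and without it.

3. Include controls that omit each primary antibody in turn. They show how much signal appears without recognition of both proteins.

4. Image through the depth of the cells with identical settings for all wells. Signals lie in different planes, and changing the exposure changes what is detected.

5. Count with a fixed threshold and divide spots by nuclei, since fields hold different numbers of cells.

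6. Compare conditions across independent cultures and report a relative change, because only some protein pairs generate a circle.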